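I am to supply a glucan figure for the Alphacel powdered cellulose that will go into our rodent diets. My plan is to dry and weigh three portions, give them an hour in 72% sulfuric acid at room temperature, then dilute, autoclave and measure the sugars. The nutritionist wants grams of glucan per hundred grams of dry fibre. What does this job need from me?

These numbers come from sugars that the acid releases into solution, so anything left solid goes uncounted. I know that happens with a batch of the microcrystalline grade Emcocel HD90, where an hour's swell understates glucan and ball-milling with four hours recovers more. An unfamiliar cellulose would therefore need checking against Avicel. Mine is Alphacel, though, and one hour is enough for it. I have no reason to book the mill. I will run the ordinary hydrolysis, multiply the glucose mass by 0.90, and report it per hundred grams of dry powder.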